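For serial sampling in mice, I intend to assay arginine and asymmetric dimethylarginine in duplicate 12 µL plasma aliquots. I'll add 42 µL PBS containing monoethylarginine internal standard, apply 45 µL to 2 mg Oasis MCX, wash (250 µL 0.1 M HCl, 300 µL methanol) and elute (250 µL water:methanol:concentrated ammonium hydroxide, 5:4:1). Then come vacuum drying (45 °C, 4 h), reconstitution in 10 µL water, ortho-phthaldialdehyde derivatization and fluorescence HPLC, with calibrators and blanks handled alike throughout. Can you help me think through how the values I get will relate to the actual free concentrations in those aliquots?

Your 12 µL of plasma becomes 54 µL, and loading 45 µL puts the equivalent of 10 µL plasma on the sorbent. Reconstituting in 10 µL therefore restores the original concentration, less any losses. The acid and methanol washes remove much of the protein and the neutral and acidic material while basic amino acids stay bound, and the ammoniacal methanol releases them. Neither the brief acid wash nor drying at 45 °C will appreciably hydrolyse protein, so arginine and ADMA residues in proteins won't add to the free pool.

Could losses on such a small sorbent bed make the values read low? Recovery will probably be incomplete, but monoethylarginine is added before extraction and you quantify by peak ratio. To cause bias, an analyte would have to be recovered differently from the internal standard, and that difference would also have to change between plasma and calibrators. All three compounds have the same guanidino, amino and carboxyl groups and differ only by small alkyl substituents, so they behave very similarly on the exchanger. Competing salt is also similar in samples and calibrators, because nearly four fifths of each load is PBS. Any consistent difference in recovery or fluorescence yield is absorbed into the calibration slope, and the ratio also corrects for variation in reconstitution volume.

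What remains is ordinary scatter, mainly from pipetting the plasma and internal standard and from integrating the small ADMA peak. Your duplicates will show its size.

Read each analyte-to-internal-standard ratio against its calibration curve, with no further dilution or recovery factor, since the calibrators took the same route. The values should match the actual free arginine and ADMA concentrations in your aliquots to within normal assay error, roughly 5–10% or better.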